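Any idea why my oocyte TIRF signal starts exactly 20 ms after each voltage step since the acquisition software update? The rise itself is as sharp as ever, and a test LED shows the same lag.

The update has almost certainly introduced a timing offset. The LED lag clears the oocyte and reporter, and an equally sharp rise argues against added smoothing. These are the places to look, likeliest first.

- Frames may be misaligned with the electrical trace, through buffering or timestamping on arrival at the computer. Use hardware timestamps and check the frame numbering.
- A trigger delay or pretrigger baseline may have been reset. Compare the settings with an old file's metadata, and confirm that the camera is still externally triggered.
- The command itself may go out late, if the LED shares that output. Check whether the capacitive transient is also 20 ms late, and if so look for an added holding segment in the protocol.

To separate the first two, repeat the LED test at half the frame rate. A lag that doubles to 40 ms is a fixed number of frames, while one that stays at 20 ms points to a timed delay.

If no setting fixes it, roll back the update or subtract the measured lag. Your existing recordings can be corrected the same way, provided the LED lag is constant at the settings you used. For future runs, record the camera's exposure output on a spare digitizer channel, so that frames and voltage share one clock whatever the software does.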